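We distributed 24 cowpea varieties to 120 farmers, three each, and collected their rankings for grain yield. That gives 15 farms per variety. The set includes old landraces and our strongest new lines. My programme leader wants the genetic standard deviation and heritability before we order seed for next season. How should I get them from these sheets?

Your main risk is understating the genetic standard deviation (SD). With such diverse entries and only 15 farms each, the best may hardly ever lose and the worst hardly ever win. Their estimates become so uncertain that weighting almost removes them, leaving mostly the middle of the distribution. The order can still be sound.

1. Judge replication first. About 30 farms per variety generally suffice when genetic SD is below twice residual SD. Around that ratio or higher, you may need more than 100, meaning over 800 farmers for your set.

2. Fit a Thurstonian ranking model with normal errors, residual variance one and a reference variety at zero. The resulting means m are in residual SD units.

3. Invert the observed information matrix for covariances. Obtain quasi-variances q, which barely depend on the reference, by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².

4. Graph q against m. A U shape is expected, but soaring ends signal underestimation even if the fit converged. List varieties that always came first or last, since they have no finite estimate.

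5. Keep those varieties, because dropping them also narrows the spread. If these warnings appear, add farms or give your leader only the order.

6. Otherwise, fit mj = intercept + gj + ej by REML, with random variety effects g and weights 1/q. The square root of the variety variance is your genetic SD.

7. Compute Cullis heritability, 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise variety differences. Expect less than weighed yields would give. Values under about 0.25 are unreliable and may be overstated.

8. Simulate yields for your allocation, rank them and repeat both fits, recording bias and failures. Include true SDs above your estimate, since a low estimate can make replication seem sufficient. This check matters because the replication guides rest on single-environment simulations and offer no general correction factor.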